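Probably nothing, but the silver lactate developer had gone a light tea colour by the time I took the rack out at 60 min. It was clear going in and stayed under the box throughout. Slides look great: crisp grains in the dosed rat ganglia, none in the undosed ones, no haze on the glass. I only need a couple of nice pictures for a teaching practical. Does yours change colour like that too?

Yes, a light tea colour after an hour is normal for silver lactate developer. The hydroquinone slowly reduces a little silver in the solution even in the dark, and those tiny particles, along with some oxidised hydroquinone, tint it yellow-brown. The gum arabic slows this down but does not stop it completely.

The slides are the test that matters. Crisp grains in the dosed ganglia, none in the undosed ones and clean glass mean that you stopped in good time, so there is nothing to repeat or change. It would only be a concern if the developer went dark grey or black, turned cloudy or silvered the dish, with grains appearing on the controls.

For the teaching pictures, I would do the following:

1. Finish the usual rinses and thiosulphate step if you haven't already, and keep any counterstain light so that the grains stand out.

2. Choose a dosed field with several well-preserved neurons, ideally with visible nuclei and a range of grain densities, and find a comparable undosed field.

3. Photograph both with the 40× objective, using the same illumination, exposure and white balance, and add a scale bar. A 10× overview will help students get their bearings.

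Put the dosed and undosed pictures side by side and unlabelled, and let the students work out which is which. It is worth telling them that each black grain is silver grown around a much smaller metal deposit, so the grain size is not the size of the original deposit.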